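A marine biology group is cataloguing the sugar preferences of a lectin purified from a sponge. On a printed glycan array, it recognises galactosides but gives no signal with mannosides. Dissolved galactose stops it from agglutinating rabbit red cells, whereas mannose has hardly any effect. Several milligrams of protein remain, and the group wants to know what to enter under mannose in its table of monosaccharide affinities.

Measure free mannose binding directly by isothermal titration calorimetry, with galactose alongside. The need follows from how each signal arises.

Suppose site A holds galactosides, while an independent site B encloses the anomeric hydroxyl of mannose. Printing replaces that hydroxyl with a linker, so B cannot bind the array. Red cell glycans are joined through the same position, so only A holds cells. For simple competition with a reporter R,

IC50 ≈ Kd,A × (1 + [R]/Kd,R).

Kd,B appears nowhere. Both negatives are therefore compatible with mannose binding as tightly as galactose, although how common such sites are is unknown.

Heat, however, can come from either site. Titrate 20–50 mM sugar into about 50 µM lectin in matched buffer, subtract sugar-into-buffer heats, and fit Kd. Repeat flat titrations at another temperature. Divide mannose's IC50 and Kd by those of galactose. A far larger IC50 ratio suggests separate sites.

Until then, enter the affinity for free mannose as undetermined.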